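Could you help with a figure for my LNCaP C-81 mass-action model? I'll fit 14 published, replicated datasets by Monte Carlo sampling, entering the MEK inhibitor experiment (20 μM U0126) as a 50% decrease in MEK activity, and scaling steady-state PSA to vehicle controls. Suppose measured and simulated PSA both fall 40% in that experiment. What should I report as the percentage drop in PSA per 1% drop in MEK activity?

You cannot report a measured value from this experiment. The arithmetic gives 40/50, or 0.8% less PSA per 1% less MEK activity, but the denominator is your assumption.

That would matter little if the true inhibition were close to 50%. However, U0126 at 20 μM commonly suppresses most MEK signalling in cultured cells, although the extent depends on exposure time and feedback. If inhibition were roughly 90 to 100%, the same PSA response would give about 0.40 to 0.44, half your value. The biological reading would also change, from PSA tracking MEK almost proportionally to much of PSA production persisting without it.

The match between simulation and measurement does not validate the 50%, because fitting can adjust the downstream parameters to produce a 40% fall from whichever input you supply. The other datasets help only if they independently constrain the link between MEK activity and PSA, and scaling to vehicle does not supply the missing denominator.

Look for phospho-ERK relative to total ERK at the same dose and over the same period, and fit that readout directly. Otherwise, refit across roughly 50 to 100% inhibition and plot the resulting range, about 0.8 to 0.4. Label these as averages over a large perturbation, since the local slope of a nonlinear model may differ. The caption can safely say that 20 μM U0126 lowered PSA by 40%, with the sensitivity conditional on the assumed inhibition.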